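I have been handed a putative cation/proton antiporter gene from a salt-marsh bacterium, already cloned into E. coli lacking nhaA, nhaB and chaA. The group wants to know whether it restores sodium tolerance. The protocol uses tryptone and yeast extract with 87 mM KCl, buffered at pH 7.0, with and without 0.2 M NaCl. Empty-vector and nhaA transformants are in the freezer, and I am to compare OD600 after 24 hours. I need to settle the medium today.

Added potassium helps this host tolerate alkali. That matters when K⁺/H⁺ antiport is scored by alkaline rescue, because 87 mM KCl lets even the empty vector grow at pH 8.0. For that job I would omit KCl, hold pH 8.0 and read at 24 hours.

My cultures, though, are at pH 7.0, and sodium does the selecting. There is no alkaline stress for potassium to relieve. I will make the medium as written, checking that everything grows without NaCl and that, with NaCl, the nhaA strain grows while the empty vector fails.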